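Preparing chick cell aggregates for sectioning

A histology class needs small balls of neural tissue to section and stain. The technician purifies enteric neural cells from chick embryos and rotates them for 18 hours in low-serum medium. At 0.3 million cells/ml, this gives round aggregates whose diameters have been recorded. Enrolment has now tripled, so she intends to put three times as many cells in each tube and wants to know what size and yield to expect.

These aggregates form as barely dividing cells stick together, and their growth slows as poorly adhesive crest cells surround the neurons. That shell does not guarantee a fixed size. Expect the crowded tubes to yield smaller aggregates, and therefore more than three times as many. With equal incorporation and packing, number scales as cell input divided by mean cubed diameter.

This expectation rests on limited quail evidence, with size steady from about 0.17 to 0.5 million cells/ml and falling at higher densities. Measure chick aggregates at both densities before preparing the class batch.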